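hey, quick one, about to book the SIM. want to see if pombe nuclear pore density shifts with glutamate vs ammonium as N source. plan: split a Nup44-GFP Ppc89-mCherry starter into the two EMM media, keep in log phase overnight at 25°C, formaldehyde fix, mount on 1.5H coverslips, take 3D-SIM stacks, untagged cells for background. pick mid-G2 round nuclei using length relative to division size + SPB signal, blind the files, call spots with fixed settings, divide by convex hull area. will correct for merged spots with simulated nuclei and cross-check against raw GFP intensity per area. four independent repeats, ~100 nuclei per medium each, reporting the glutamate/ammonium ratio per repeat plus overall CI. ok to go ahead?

A false density ratio would need something that affects counting or area differently in the two media, since a shared proportional error cancels. Cell size is the first candidate, because pombe tends to divide shorter on poorer nitrogen sources, and a fixed length window would select different stages. Scaling length to division size in each medium, supported by the SPB signal, deals with that. The transient mitotic response to a nitrogen shift should also have subsided after overnight log growth, which allows roughly three to five doublings.

Unresolved pores are a more serious candidate. SIM resolves roughly 120 nm laterally and 300 nm axially, so close neighbours merge, and denser nuclei lose proportionally more counts. The simulations address this, although they could undercorrect if one medium caused extra clustering. Raw GFP intensity per area covers that gap, because merged pores still contribute their light. Conversely, a change in Nup44 copies per pore would move intensity more than counts. Either problem should appear as disagreement between the readouts, while untagged cells account for autofluorescence.

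Both readouts share the area estimate, so an error there could survive their agreement. A convex hull underestimates a curved surface, especially when points are sparse. With roughly a hundred spots on a round nucleus, however, the shortfall is only several percent, and the difference between media should be smaller still. Selecting round nuclei also avoids the concavities that a hull would bridge. Fixation shrinkage could likewise affect both readouts, but the same strain receives the same treatment in closely related media, leaving little reason to expect unequal shrinkage. Any effect of the tag is also common to both cultures.

The remaining risk of a misleading ratio looks low, and none of these concerns justifies altering the design. It is reasonably safe to expect a fair comparison of mid-G2 nuclei, though a shift of only a few percent may remain unresolved. Go ahead and book the SIM as planned.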